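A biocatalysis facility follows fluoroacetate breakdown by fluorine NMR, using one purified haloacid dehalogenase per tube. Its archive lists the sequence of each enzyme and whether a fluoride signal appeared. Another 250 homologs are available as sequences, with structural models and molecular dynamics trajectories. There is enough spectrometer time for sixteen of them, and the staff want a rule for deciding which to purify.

Start from what produces an archive entry. Fluoride appears when a whole protein catalyzes carbon–fluorine cleavage, an ability that depends partly on residues beyond the active site, notably at the C-terminus. Enzymes with matching active sites can therefore give different spectra. Simulated distances between halide-binding residues overlap between positives and negatives, so a cutoff fitted to a few controls can discard working enzymes. Clades also contain both kinds.

The quantity to estimate is thus P(defluorination | entire sequence), and the steps follow from it.

1. Estimation needs both outcomes, so gather measured positives and confirmed negatives. If there are few, first assay representatives of different sequence clusters.
2. Positions must be comparable, so make a structure-aware alignment of archive and candidates, retaining both termini.
3. Constant columns carry no information, so remove them. Elsewhere, set x(i,a) = 1 if position i holds residue a, and 0 otherwise.
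4. Positions may act jointly, which a random forest can capture. Grow 1,000 trees, cross-validate features per split, node size and splitting rule, and evaluate over repeated stratified 80/20 splits.
5. Near-duplicates leak answers across splits, so also withhold entire clusters, with mutants beside their parents. Compare with copying the nearest assayed homolog's label. If both predict poorly, choose for diversity.
6. Otherwise, order candidates by full-length probability, provisionally favoring values above about 0.8 and demoting those of 0.5 or less. The last 41 aligned positions hold only part of the information, so a model of them is merely a cross-check.
7. The ranking has had little prospective testing, so give perhaps thirteen tubes to varied high scorers and three to lower ones. Assay chloroacetate too, to tell dead protein from enzymes that only dechlorinate. Confirm hits by ion chromatography and retrain.

Because the labels describe this family acting on fluoroacetate, the probabilities do too. Any other substrate needs its own assay.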